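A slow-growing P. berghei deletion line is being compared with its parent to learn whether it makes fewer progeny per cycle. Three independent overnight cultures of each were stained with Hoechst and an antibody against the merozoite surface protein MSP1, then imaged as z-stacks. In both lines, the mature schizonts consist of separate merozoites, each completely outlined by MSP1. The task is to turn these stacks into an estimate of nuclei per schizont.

The right count follows from how a DNA spot arises.

1. A schizont replicates its genome and moves the chromosome sets apart. Hoechst binds DNA, so each set that the microscope resolves gives a focus.

2. Segregation takes place within an intact nuclear envelope. If a cell has N nuclei holding an average of k resolved sets each, its number of foci is F = k × N.

3. The final nuclear division accompanies segmentation. In a parasite arrested before that point, k can exceed one, reaching about two if only the last division fails. Taking F as N would then hide the failure. Such cells need separate counts of Giemsa nuclei and Hoechst foci, followed by envelope imaging before any firm claim.

4. In these stacks, however, MSP1 completely surrounds separate merozoites in both lines. Segmentation has finished, and each daughter has one nucleus containing one genome. Thus k = 1 and N = F, so the ordinary spot count is appropriate.

5. Code the files to conceal the genotype. Select mature schizonts by the same rule in both lines, excluding red cells that contain more than one schizont. About 100 per line from each culture is a reasonable start.

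6. Move through each stack and mark every Hoechst spot once, taking care not to recount a spot that spans adjacent planes. Record the total as that schizont's number of nuclei.

7. For each culture, divide the sum of the counts by the number of schizonts scored. Subtract the parent's mean from the deletion line's mean within each experiment, and report the average difference with its uncertainty across the three experiments.

A reliably lower mean shows that the deletion line makes fewer nuclei, and therefore fewer merozoites, per mature schizont.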